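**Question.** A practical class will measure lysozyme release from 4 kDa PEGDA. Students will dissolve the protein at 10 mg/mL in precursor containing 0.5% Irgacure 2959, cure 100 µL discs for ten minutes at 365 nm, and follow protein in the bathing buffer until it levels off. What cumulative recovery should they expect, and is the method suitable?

**Model answer.** The protein is present while the network forms, so some could be lost to the reaction. Curing radicals probably damage or immobilise a limited amount. This becomes serious when the total load is comparably small: cytokines cured in at tens of µg/mL can give under 2% detectable release, and are better soaked in later.

Here, however, each disc contains a full milligram, hundreds of times more, and lysozyme at this concentration is known to release completely. It is also the actual subject of the exercise, so nothing is being extrapolated to a dilute protein.

Students should expect recovery close to 100%. They can mix, cure and sample exactly as planned.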